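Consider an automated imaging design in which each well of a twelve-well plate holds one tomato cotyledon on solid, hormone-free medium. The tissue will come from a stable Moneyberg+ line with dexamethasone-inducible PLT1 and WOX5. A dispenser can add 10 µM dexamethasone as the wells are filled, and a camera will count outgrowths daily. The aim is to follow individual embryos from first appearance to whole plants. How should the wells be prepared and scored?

Each plant requires an embryo to start and then to finish developing. If N is the number started per explant and p is the fraction that finish, then plants per explant = N × p.

An outgrowth counter measures only N. That would be adequate if p were similar under all treatments, but it isn't. With 10 µM dexamethasone throughout the medium, N is large and p is close to zero, as the structures arrest while still globular. A filled well exposes tissue in the same way as a filled dish. With dexamethasone supplied locally from an alginate bead, N is smaller, but embryos reach the cotyledonary stage and can form plants. The product therefore favors beads, an advantage known for one construct in this cultivar.

This argument needs no account of why p falls. Rivalry between embryos, high overall PLT1 and WOX5, and overlong induction all remain candidates. The last would suggest a brief exposure on medium, but whether that equals beads in tomato is unresolved.

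The procedure follows from the need to keep p above zero.

1. Fill the wells with medium that contains no dexamethasone and no hormones.
2. Form beads from 10 µl drops of sterile 1.6% alginate in excess 1% calcium chloride.
3. Bathe them for longer than an hour in pH 5.8 liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES.
4. Equilibrate them in the same solution with 10 µM dexamethasone, taking two hours as an unvalidated starting point.
5. Lay a young cotyledon in each well and, as a first try, rest one bead on its adaxial surface.
6. Image throughout, but score success as cotyledonary embryos per explant from about the fourth week.
7. Grow those embryos on, budgeting some eleven weeks between induction and shoots.

Accordingly, take dexamethasone out of the dispenser program and induce each explant with a bead.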